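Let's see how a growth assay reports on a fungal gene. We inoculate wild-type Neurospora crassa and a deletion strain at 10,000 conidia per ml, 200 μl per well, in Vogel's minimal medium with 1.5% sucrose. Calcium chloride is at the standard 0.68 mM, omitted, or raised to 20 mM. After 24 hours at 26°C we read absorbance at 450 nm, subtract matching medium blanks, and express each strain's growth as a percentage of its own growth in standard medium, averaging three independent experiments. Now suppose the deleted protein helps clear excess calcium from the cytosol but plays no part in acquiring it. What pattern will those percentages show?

Your mutant should struggle when calcium influx exceeds its remaining clearance capacity, so I would first check how much calcium the cells actually see. Vogel's contains roughly 8 mM citrate and 37 mM phosphate. Citrate binds most of the standard 0.68 mM, leaving perhaps tens to a hundred micromolar free. At 20 mM you exceed that buffering capacity. Some calcium phosphate may precipitate, but the acidic pH, around 5.8, should leave roughly millimolar free calcium or more. That is still a rise of tens of times, against a resting cytosolic level near 0.1 μM, so the challenge survives. Matching blanks should remove most mineral turbidity, although visibly cloudy wells deserve a microscope check.

At the other end, omitting calcium does not make the medium calcium-free. Other salts and the inoculum probably supply micromolar traces, and the fungus needs little, so substantial growth can continue. Because acquisition is intact, the mutant has no particular reason to run short before the wild type.

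Could both strains reach a ceiling that hides the difference? Each well starts with 2,000 conidia and 3 mg of sucrose, enough for roughly a milligram of dry mycelium. After several hours of germination and doublings of around three hours, you should have only tens of micrograms at most by 24 hours. Carbon exhaustion is therefore unlikely.

I would expect a selective fall at high calcium. Both strains are 100% in standard medium by definition. At 20 mM, the wild type should stay near 100% while the deletion strain falls below it, by an amount that depends on how well its other pumps and exchangers compensate. With calcium omitted, both should show similar percentages, near or somewhat below 100%. If standard calcium already burdens the mutant, omission may give it the higher percentage, so keep the raw absorbances to reveal any baseline defect.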